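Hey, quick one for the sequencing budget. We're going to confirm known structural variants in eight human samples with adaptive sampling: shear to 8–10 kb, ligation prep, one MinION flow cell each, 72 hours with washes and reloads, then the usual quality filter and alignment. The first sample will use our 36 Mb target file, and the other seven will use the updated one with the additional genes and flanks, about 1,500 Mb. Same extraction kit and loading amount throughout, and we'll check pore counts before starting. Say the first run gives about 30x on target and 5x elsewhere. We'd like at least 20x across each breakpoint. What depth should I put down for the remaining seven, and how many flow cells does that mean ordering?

The number to follow is pore time, because adaptive sampling only gains depth by ejecting unwanted molecules early. Your 36 Mb file covers about 1% of the genome, so nearly everything is ejected. At 1,500 Mb, almost half the molecules are read to the end, and each pore samples far fewer of them.

Your first run would yield about 1.1 Gb on target and 15 Gb elsewhere, mostly as short rejected reads, or roughly 16 Gb overall. Getting 30x over the new file would take 45 Gb on target alone. Even putting all 16 Gb on target would give only 11x. If the sixfold ratio between target and background depth holds, about 85% of the bases land on target, giving roughly 9x. Fewer ejections mean less time waiting for new molecules and possibly less pore loss, which might lift that to 12–14x, but 20x would need about double the total output. Your washes and reloads are already counted in the first run's yield.

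There is a further loss between mean depth and useful breakpoint reads. A read needs enough alignable sequence on both sides of the junction, which might cost roughly 10–20% at your fragment size, and more in repeats. Local depth also fluctuates, so a 20x average would leave half or more of the breakpoints short. For a heterozygous variant, only about half the reads will carry the altered allele.

Put down roughly 10x per flow cell for the remaining seven. With the updated file, budget three cells each, meaning 21 more, or 22 including the first sample. Two each would be too marginal. Since the variants are known, the cheaper route is to target just their breakpoints with about 20 kb flanks, keeping the file to a few tens of megabases. That should retain about 30x and need seven more cells, plus a spare or two for top-ups.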